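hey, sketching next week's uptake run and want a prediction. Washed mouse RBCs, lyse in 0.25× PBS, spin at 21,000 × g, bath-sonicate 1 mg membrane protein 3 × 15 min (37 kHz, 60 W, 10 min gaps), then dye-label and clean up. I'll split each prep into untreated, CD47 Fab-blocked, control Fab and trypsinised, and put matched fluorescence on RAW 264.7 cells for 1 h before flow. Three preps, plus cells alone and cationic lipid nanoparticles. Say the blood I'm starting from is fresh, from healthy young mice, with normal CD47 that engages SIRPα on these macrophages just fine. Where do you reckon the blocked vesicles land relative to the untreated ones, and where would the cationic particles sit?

The 45 minutes of sonication catches my eye, since the comparison needs CD47 to survive it. But a 60 W bath spreads its energy through the whole tank, making it much gentler than a probe, and your gaps limit heating. CD47 also crosses the membrane five times and has a disulfide-stabilised outer domain, so it should stay with the bilayer as the ghosts break up. You'd need to denature or lose most of it to erase the Fab effect, which is unlikely with the bath kept cool as usual.

So I'd expect the blocked vesicles to land above the untreated ones, because you've removed the inhibitory SIRPα signal. The rise will probably be moderate, as CD47 restrains only some of the routes that take up small vesicles. Control Fab should sit with untreated, and trypsinised vesicles will probably rise too, though trypsin removes much besides CD47.

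The cationic particles should be highest, since they stick avidly to negatively charged cell surfaces and carry no CD47. Cells alone will set the floor.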